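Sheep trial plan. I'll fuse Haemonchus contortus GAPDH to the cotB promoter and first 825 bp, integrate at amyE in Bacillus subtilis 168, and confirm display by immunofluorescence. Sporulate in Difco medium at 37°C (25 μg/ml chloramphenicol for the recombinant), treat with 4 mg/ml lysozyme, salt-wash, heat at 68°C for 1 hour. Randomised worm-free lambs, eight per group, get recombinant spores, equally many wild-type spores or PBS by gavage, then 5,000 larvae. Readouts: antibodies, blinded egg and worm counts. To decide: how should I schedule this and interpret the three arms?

Let's draw three comparisons. Wild-type spores against PBS gives us the carrier effect, recombinant against wild-type gives us the added effect of GAPDH display, and recombinant against PBS gives us the whole vaccine's benefit.

Could processing spoil the antigen? An hour at 68°C may unfold GAPDH, but it stays anchored to CotB and retains linear epitopes, so complete loss of immunogenicity is unlikely. We should do the immunofluorescence on finished spores, so that it describes what the lambs receive.

Could chloramphenicol confound the spore comparison? After washing, carryover from 25 µg/ml should be far below an active dose for a lamb. Any effect on sporulation yield is handled by matching viable counts after heating.

So we can keep the design. After two weeks of acclimatisation and negative egg counts, we could dose on days 0–2, 14–16 and 28–30, preventing faecal spore transfer between arms. We collect serum for IgG and saliva for IgA at baseline and fortnightly, then challenge on day 42. We monitor weight and packed cell volume weekly, with a preset anaemia rescue threshold, count eggs twice weekly from day 60, and count worms and sample abomasal mucus around day 77.

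If recombinant lambs have fewer worms and eggs than wild-type recipients, alongside specific antibodies, we credit GAPDH display. If both spore arms improve equally over PBS, we credit the carrier. Fewer eggs with unchanged worm numbers suggests reduced fecundity, while antibodies alone show immunogenicity without demonstrated protection.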